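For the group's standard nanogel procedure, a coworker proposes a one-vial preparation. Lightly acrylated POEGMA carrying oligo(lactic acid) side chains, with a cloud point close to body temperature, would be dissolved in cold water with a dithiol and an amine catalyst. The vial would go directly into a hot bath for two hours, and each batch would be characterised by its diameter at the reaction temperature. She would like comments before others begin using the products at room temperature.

The preparation needs replacing, because its products will not reach their users as particles. When this polymer is heated abruptly in pure water with dithiol and triethylamine, it gathers into small, even objects that dissolve again at 25 °C. Two hours in the bath does not prevent this. The same ingredients introduced from THF into hot water form clustered particles that remain on cooling and expand to nearly triple their diameter. The explanation is unproven, so the procedure should specify the entire method without singling out one feature as essential.

The bench instructions should read as follows.

1. In 1 mL of THF, dissolve together 0.5 mg of the polymer, catalytic triethylamine and 97 µL of a THF stock containing 0.97 g/L 2,2′-(ethylenedioxy)diethanethiol.
2. Separately heat 3 mL of pure water to 70 °C in a vented vessel inside a fume hood.
3. Stir the water vigorously and introduce the THF solution dropwise.
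4. Continue at 70 °C for two hours, allowing the first hour for the THF to evaporate.
5. Carry a dithiol-free blank through the same operations.

The document should also tell users to keep salt out. At 0.15 M, sodium chloride, potassium chloride or sodium bicarbonate increases particle size by a factor of roughly one and a half to four. Heating in salt solution also leaves persistent solids without any crosslinking, so survival there would give false reassurance.

Her quality check needs revising as well. Both preparations measure about 150 nm at the reaction temperature, so a failed batch would pass. Require dynamic light scattering in pure water, with size and intensity recorded at 70 °C, after cooling to 25 °C and after heating again. Adopt the THF procedure at this scale, and sign off only those batches that swell and then shrink while their blank dissolves.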